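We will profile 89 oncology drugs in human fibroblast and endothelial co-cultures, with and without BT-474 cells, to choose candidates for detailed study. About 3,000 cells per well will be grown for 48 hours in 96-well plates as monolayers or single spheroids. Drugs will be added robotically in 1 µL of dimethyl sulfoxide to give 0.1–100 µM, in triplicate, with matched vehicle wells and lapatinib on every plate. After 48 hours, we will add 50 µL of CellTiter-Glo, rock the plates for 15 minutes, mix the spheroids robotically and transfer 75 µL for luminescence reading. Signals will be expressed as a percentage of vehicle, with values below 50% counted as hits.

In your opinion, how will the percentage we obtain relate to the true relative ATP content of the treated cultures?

Your ratio will be faithful as long as each step affects treated and vehicle wells in the same proportion, so I looked for places where it might not. The DMSO will be roughly 1–2% if your cultures hold 50–100 µL. That can stress cells and alter light output somewhat, but the matched vehicle wells share both effects. The plastic and the fixed 75 µL transfer likewise scale both signals alike.

Seeding differences, evaporation, bubbles and pipetting could make an untouched well read low. I would roughly expect 10–20% scatter, perhaps towards the upper end for spheroids. That can move a true 55% across your cutoff, but it would rarely halve a triplicate mean, particularly across neighbouring doses. You also describe no wash or medium removal in which a spheroid could be lost, and your vehicle and lapatinib wells will expose a bad plate.

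The detergent must release ATP from compact spheroids, and if drug-loosened ones lysed more completely than controls, you would underestimate the effect. However, 3,000 cells make a small spheroid, roughly a few hundred microns across, and you follow 15 minutes of lysis with mechanical mixing before transfer. I would expect any remaining bias to be modest.

The drugs themselves also enter the light reaction. Coloured compounds such as mitoxantrone or doxorubicin can absorb some emission, and an occasional compound may inhibit luciferase. This mainly concerns a few drugs near 100 µM, where those coloured agents should already be strongly cytotoxic. Adding the drug to an ATP standard would settle any hit seen only at that dose.

I expect your percentages to track true relative ATP content closely in both formats, within ordinary assay scatter and without a large systematic offset. Values well below 50% will represent real reductions in whole-culture ATP, and the screen is suitable for choosing candidates as planned.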